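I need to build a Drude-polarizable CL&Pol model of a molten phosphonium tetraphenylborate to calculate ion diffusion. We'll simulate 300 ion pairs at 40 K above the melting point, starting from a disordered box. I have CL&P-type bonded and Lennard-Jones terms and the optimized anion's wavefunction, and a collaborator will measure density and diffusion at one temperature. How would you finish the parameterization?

Crystallization would be the first fear with so symmetrical an anion, but you're starting from disorder well above the melting point. I'd think harder about the atoms that have no exposed surface. The customary route to charges fits the electrostatic potential around the ion, and interior values can wander widely with little effect on that fit. Drude dipoles respond to the local fields that those values create, and probably make any errors worse.

Your boron and its four attached carbons are enclosed, as they are in tetracyanoborate. In phosphonium salts of that anion at 298 K, CHELPG charges can look satisfactory until polarization is added, whereupon the anions aggregate and diffusion becomes roughly four to seven times too slow. You might likewise mistake an artefact for a strongly associated melt. With another anion and a higher temperature, though, that's only a suspicion.

Atomic dipole moment corrected Hirshfeld (ADCH) charges repair the tetracyanoborate model, as long as Lennard-Jones scaling is limited to cation–anion interactions. They aren't known to be better everywhere, so prepare both ADCH and CHELPG sets from your wavefunction. In each, average equivalent atoms, hold the total at −1, and enter the charges before adding Drudes. Start both with cation–anion scaling only, keeping everything else identical. Compare each anion–anion radial distribution function with its nonpolarizable counterpart, looking for growing close contacts, and adopt a set only if it reproduces both of your collaborator's measurements.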